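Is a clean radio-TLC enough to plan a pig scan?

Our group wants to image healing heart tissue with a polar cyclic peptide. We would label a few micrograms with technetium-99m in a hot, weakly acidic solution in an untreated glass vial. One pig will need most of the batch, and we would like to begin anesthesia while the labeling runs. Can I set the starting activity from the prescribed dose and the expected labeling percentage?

You also need to know how much will leave the vial, and TLC can't tell you. When only about 5 μg of peptide is labeled this way, untreated glass can keep more than four fifths of the activity, polar tracer or not. The likeliest reason is that a fixed supply of surface sites takes a big cut of a small amount. Your peptide could behave similarly, so check on a day without a pig.

Set up eight vials, covering your planned mass and three times as much, untreated and silanized glass, and two repeats. Match the real volume and temperature. Measure starting activity, withdrawn liquid and emptied vial, correcting everything to one time. Withdrawn divided by starting activity is the fraction you can plan on.

If that fraction is high, keep your recipe. If it is low, see first whether silanized glass and moderately more unlabeled peptide raise it. Extra peptide isn't automatically bad for imaging: mouse tumors take up a technetium PD-L1 macrocycle best with some carrier present. Use biodistribution to find what suits pig hearts.

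Set the starting activity from measured recovery, purity and decay, and begin anesthesia once the dose is counted in the syringe.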